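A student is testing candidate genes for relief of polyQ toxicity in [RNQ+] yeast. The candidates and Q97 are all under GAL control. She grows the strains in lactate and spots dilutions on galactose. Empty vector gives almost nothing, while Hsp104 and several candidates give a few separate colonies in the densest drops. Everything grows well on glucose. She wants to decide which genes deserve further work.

**Question 1. Should she score these candidates as negative?**

No. Strongly expressed Q97 aggregates within a few hours, leaving little time for a suppressor induced at the same moment. Even Hsp104 can look this poor. The colonies may descend from cells that gradually lost their Rnq1 seeds with the suppressor's help. She should count them across independent transformants. Spontaneous escapers should arise with empty vector too, so colonies that recur only with a candidate favor suppression.

**Question 2. How should she repeat and score the assay?**

The essential change is to induce before plating. She should remake all strains from a single [RNQ+] stock and handle them alike, since long propagation with a suppressor can deplete seeds. After growing independent transformants in selective lactate at 30°C, she transfers a portion to selective 2% galactose overnight and keeps the remainder in lactate. She then equalizes densities and spots tenfold series of both on selective galactose and glucose.

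Her main criterion is reproducible, uniform growth in the preinduced set above that of similarly treated vector. Its glucose spots may differ because some cells die during induction. A control pilot should establish a duration at which Hsp104 grows evenly and vector does not recover. Days of passaging are unwise, as soluble Rnq1 can increase even in controls.

**Question 3. What must she check before drawing conclusions?**

Preculture can also select unrelated escapers, so she needs to retransform and confirm that polyQ is still made. The seed explanation is largely inferred, and she can examine it by comparing supernatant and pellet Rnq1. Expressing the candidate without polyQ, then measuring soluble Rnq1 against vector on days one and seven, tests whether it erodes seeds itself. That would explain suppression without proving that prion-bearing cells are protected. For immediate protection, direct spotting is still the appropriate assay.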